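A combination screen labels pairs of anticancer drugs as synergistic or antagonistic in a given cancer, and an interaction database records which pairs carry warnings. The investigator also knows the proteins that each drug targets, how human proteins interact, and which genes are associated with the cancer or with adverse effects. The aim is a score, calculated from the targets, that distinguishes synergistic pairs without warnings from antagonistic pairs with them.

Drugs act on targets, and their effects spread through interacting proteins. A nearest-neighbor distance records only the shortest route, so numerous or central targets could be near almost everything. That explanation is untested, but synergistic, unflagged pairs do tend to lie closer to both disease and toxicity genes. Closeness therefore cannot represent risk.

We instead need to know where a fixed amount of influence preferentially goes. Divide one unit equally among the pooled targets, giving p₀. Let half the influence move along edges at each step while half restarts at the targets. With W the column-normalized adjacency matrix, this gives p ← 0.5Wp + 0.5p₀, iterated to convergence.

Targets score highly by construction, so remove them. The long tail carries little influence, so keep genes above the sorted curve's elbow, the point farthest from the line joining its ends. Preference now means concentration near the top, which positive-tailed, preranked enrichment measures for each gene set.

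Within a cancer, expect higher disease enrichment for synergistic pairs, and higher general toxicity and liver injury enrichment for flagged antagonists. Check both directions with rank-sum tests, because cardiotoxicity and neurotoxicity can stay reversed.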